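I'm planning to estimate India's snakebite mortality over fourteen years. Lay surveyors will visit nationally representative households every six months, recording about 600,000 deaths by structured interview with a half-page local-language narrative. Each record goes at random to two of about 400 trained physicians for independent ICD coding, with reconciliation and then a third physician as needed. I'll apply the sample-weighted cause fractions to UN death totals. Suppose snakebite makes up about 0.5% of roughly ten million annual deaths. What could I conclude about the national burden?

The straightforward reading is about 50,000 snakebite deaths a year, or roughly 700,000 over fourteen years if those figures represent the period average. That is around 4 deaths per 100,000 people annually. Your sample would contain about 3,000 snakebite deaths, giving a 95% sampling margin of roughly 4% of the pooled estimate, somewhat wider after weighting and clustering.

What could undo this is misclassification, since the causes come from relatives' accounts and even a small false-positive rate can swamp a rare cause. To change the conclusion, though, many hundreds of families would have to describe a bite that did not cause the death, or overlook one that did. Snakebite is unusually well suited to verbal autopsy. It is a memorable event, usually followed within hours or days by swelling, bleeding or paralysis, and your visits keep recall short. Independent coding with adjudication limits individual physicians' errors. Some painless night-time krait bites will go unrecognised, but that would make the estimate modestly low. Household sampling also captures the many victims who never reach hospital.

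The straightforward reading therefore holds. You could conclude that snakebite kills about 50,000 people a year in India, accounting for one death in 200. Calculate the fourteen-year total by applying each year's weighted fraction to that year's UN deaths, and report it with a confidence interval that reflects the survey design.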